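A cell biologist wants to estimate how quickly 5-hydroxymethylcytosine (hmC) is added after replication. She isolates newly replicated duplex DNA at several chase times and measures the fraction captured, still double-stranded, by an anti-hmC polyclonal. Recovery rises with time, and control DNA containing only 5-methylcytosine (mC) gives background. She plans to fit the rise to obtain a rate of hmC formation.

Each hmC has a partner across its CpG, so below saturation the signal is approximately

S = a·N(hmC/C) + b·N(hmC/mC) + c·N(hmC/hmC),

where N counts sites and a, b and c are capture efficiencies. Counting hmC requires a = b = c/2, which an mC-only control never tests.

Replication leaves parental hmC facing C. Methylating that partner adds b − a without creating hmC, and a can be nearly zero. This is known for only one polyclonal, so measure a and b on matched duplexes. Fit the rate using DNA denatured before capture, which removes the partner.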